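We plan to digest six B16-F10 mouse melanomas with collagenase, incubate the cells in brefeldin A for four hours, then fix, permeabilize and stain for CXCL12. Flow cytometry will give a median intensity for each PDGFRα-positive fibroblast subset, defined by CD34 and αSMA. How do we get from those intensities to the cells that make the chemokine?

Permeabilization lets antibody into a cell while leaving the outside accessible, and brefeldin A removes nothing already bound there. Therefore:

Permeabilized signal = background + surface signal + internal signal.

In these digests, CD34-low αSMA-low fibroblasts are bright, but most of their CXCL12 signal comes from the surface term. The sum cannot reveal that, so you need a second measurement.

Split each digest. Stain one aliquot cold and intact and the other permeabilized, using the same antibody and a background control for each. Where surface signal dominates, report surface-associated CXCL12, and require independent evidence, such as transcript, before naming a producer.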